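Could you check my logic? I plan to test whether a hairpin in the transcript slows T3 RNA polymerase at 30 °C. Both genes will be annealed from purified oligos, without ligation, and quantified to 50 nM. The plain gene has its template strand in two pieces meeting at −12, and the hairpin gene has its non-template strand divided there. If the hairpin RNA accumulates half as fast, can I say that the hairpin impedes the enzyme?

Unequal amounts of DNA would be most people's first objection, but you are measuring and matching those.

What would stop me is that your constructs also differ in which strand of the enzyme's landing site is interrupted. Such interruptions are easy to treat as mere assembly details. Yet a protein can be much more sensitive to one than to the other, conceivably because it binds less well, and any comparison across the two then includes that difference.

In your design, the hairpin always comes with a non-template nick. If T3 behaves like its relative T7, that gene will be slower even if the hairpin does nothing, and you would credit RNA structure with an effect of the promoter.

With T7 at 30 °C, a promoter nicked at −12 on the template strand works nearly as well as an intact one, but moving the nick to the non-template strand makes responses take about twice as long. I can't promise the same direction or size for T3, but your supposed result would not separate the two explanations.

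Rebuild the hairpin gene with a continuous non-template strand, so that both genes have the same template nick. Then make the plain gene in both arrangements, plus an intact version, and compare early slopes using one enzyme batch. The plain set should reveal what the nick costs T3. Attribute to the transcript only the difference that remains between genes nicked alike.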